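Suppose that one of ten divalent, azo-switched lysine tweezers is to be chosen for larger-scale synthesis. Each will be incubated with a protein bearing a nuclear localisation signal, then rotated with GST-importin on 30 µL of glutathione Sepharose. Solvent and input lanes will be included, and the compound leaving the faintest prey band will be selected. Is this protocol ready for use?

The protocol credits everything on the beads to the intended interaction. Yet an extensive surface binds solutes in its own right, raising what is measured on it and lowering what remains free. When RNA is electroporated into vesicles held on beads, RNA adsorbed to the beads themselves can mask the difference between treated and untreated samples.

In this case, adsorbed tweezer could mask the difference between inhibited and uninhibited binding. Neither control lane would reveal it, and the synthesis might be spent on an inferior compound.

The protocol needs replacing, because such tweezers can bind glutathione Sepharose and the pull-down then rewards not sticking. Measure anisotropy while titrating importin into 50 nM fluorescent signal peptide, first with solvent and then with each tweezer fixed at 20 µM. Always preincubate peptide and tweezer, as displacement of bound importin is unreliable. Select the largest reproducible ratio of apparent to uninhibited KD. Reserve confirmatory pull-downs for compounds that leave bait-free beads uncoloured and cause no prey retention.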